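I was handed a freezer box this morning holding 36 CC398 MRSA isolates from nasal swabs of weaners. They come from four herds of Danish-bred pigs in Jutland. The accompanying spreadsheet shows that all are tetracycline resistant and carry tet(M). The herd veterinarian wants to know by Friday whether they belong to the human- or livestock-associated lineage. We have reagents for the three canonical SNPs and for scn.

I will type the three canonical SNPs, with a control for each lineage, and read them as usual. Would anything make that misleading? In China, a separate animal-adapted clade types as human, and recognising it takes a tree containing regional animal genomes, backed by missing immune evasion genes and tet(L). But these are Danish-bred pigs in Denmark, where the classic livestock lineage predominates, and that is exactly what the assay detects. Their tet(M) fits too. I need no extra sequencing. Isolates with livestock alleles will be reported as livestock-associated, with scn as the routine cross-check.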